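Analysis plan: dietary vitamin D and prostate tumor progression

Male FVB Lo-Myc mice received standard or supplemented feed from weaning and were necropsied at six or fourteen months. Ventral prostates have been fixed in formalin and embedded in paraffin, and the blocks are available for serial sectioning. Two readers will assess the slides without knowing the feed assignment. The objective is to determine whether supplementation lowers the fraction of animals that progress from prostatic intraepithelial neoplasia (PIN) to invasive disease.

The primary endpoint is unequivocal carcinoma, defined as infiltration of stroma or fat with complete absence of keratin 5-positive basal cells at two levels. Loss of smooth muscle actin (SMA) will not qualify, because pre-invasive cribriform lesions often lose their sheath while retaining basal cells.

Adjacent sections will receive H&E, SMA and keratin 5, with benign glands as basal staining controls. Readers will inspect every SMA-deficient border for flattened basal cells.

Confined lesions with basal cells will be scored as PIN if polarized with open lumens, or as cribriform PIN if multilayered and bridging. Small buds entering stroma through SMA gaps will be reported separately as apparent microinvasion, with their basal status. Prominent nucleoli will not be required, since these outgrowths of cribriform glands are less atypical than PIN.

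Microinvasion is expected near twelve months, so frequent carcinoma at six months will trigger a review of basal staining. Because misclassification rates are unknown, readers will score pilot slides with and without keratin 5, estimate overcalling and lock the counting rules beforehand.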